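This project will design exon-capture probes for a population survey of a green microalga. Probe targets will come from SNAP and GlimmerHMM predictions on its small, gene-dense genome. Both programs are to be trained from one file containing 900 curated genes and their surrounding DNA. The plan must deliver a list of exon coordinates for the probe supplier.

Probe placement depends on correct exons, so we will first tune training flank length for each program. Long flanks can cost SNAP up to roughly ten points of exon accuracy while leaving GlimmerHMM unharmed, enough to offset a much larger training set. Because this may vary by genome, we will train both on identical genes with 250, 500 and 1,000 bases per side. Each program will keep the length giving the best exact-exon sensitivity and specificity within held-out curated genes. Only those models will supply probe targets.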